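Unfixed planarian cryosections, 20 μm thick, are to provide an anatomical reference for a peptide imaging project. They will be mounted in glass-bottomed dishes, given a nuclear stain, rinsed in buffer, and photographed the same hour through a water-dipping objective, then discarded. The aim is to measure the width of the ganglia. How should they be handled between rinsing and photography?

A fragile, rinsed specimen whose shape matters brings drying damage to mind. Weak porous materials can tear as a liquid boundary recedes through them. This is probably why planarian sections bound for MALDI crack under nitrogen or in a desiccator, and they benefit from supercritical CO₂ drying.

That stress requires gas to meet liquid inside the pores. A dipping objective views the specimen under liquid, so these sections never have to dry, and no such boundary forms within them. There is no reason to use a critical point dryer.

Leave the sections in fresh buffer, lower the objective into the dish, and photograph and measure the ganglia as usual.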